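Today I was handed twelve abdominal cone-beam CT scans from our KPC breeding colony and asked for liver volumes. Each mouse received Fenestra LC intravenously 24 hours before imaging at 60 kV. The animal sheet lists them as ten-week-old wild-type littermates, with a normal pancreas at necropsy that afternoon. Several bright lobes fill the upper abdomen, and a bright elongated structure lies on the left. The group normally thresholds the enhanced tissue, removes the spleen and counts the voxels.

Could anything else be bright enough to get counted as liver? That would be a concern in a mouse carrying a spontaneous KPC tumour. Those tumours accumulate Fenestra LC by 24 hours despite poor perfusion, and some patches can match liver, so a threshold could join a pancreatic mass to a neighbouring lobe.

These animals are wild type, however, and each pancreas was normal on the day of scanning. There is no tumour to take up the agent. The bright lobes are liver, the elongated structure is spleen, and the group's normal procedure is appropriate.

I will set a threshold between enhanced liver and the surrounding soft tissue, applying the same rule to all twelve scans. Then I will remove spleen and bone, treat the large vessels consistently, and page through the slices to correct any leaks at the edges. Liver volume is the number of retained voxels multiplied by the volume of one voxel. I will report that value in cubic millimetres for each mouse, along with the threshold.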